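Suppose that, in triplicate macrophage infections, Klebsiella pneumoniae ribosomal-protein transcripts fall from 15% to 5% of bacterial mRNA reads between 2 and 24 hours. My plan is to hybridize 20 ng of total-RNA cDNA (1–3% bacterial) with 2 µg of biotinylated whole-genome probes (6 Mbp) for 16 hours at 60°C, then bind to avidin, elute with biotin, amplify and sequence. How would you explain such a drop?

What we measure is each transcript's share of the captured bacterial mRNA, so let's ask whether that share could fall threefold with the bacteria unchanged.

One candidate is probe saturation, since genomic probes cover genes about equally while transcripts vary enormously. We have 2 µg spread over 6 Mbp, or roughly 0.3 ng per kilobase. Ribosomal-protein genes span roughly 20 to 25 kb, giving them about 7 ng of probe. Our whole bacterial input is only 0.2 to 0.6 ng, mostly rRNA. If roughly 5% is mRNA, ribosomal-protein cDNA amounts to a few picograms, so we have around a thousandfold probe excess. The rRNA uses its own probes and cannot exhaust these. Saturation is therefore far off, and it would tend to flatten a real difference anyway. Gene-specific capture efficiency should also be similar at both times.

Could host cDNA supply the signal? Some will come through, but mammalian ribosomal-protein transcripts differ too much in nucleotide sequence to map appreciably to Klebsiella under sensible alignment settings. With no biological change, we would expect about the same share at both times.

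We should also consider the denominator. For induction of other genes alone to explain the drop, the rest of the mRNA would have to rise more than threefold. Stress transcripts may contribute, but a few dominant ones would be obvious, and we can check by comparing ribosomal-protein genes with the typical gene.

The likeliest explanation is a real reduction in investment in ribosome synthesis. At 2 hours the bacteria still resemble the growing inoculum, while by 24 hours nutrient restriction and macrophage stresses have slowed growth, plausibly through the ppGpp-mediated stringent response. We would expect translation-factor transcripts to fall too and stress or starvation genes to rise. Viable counts would help us distinguish slow growth from a declining population, and the capture plan can stand.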